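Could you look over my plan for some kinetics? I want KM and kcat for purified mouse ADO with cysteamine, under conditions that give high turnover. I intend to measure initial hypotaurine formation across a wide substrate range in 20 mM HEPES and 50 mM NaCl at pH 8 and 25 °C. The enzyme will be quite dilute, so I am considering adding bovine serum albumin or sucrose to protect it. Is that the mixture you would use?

Keep your buffer and temperature, but add glycerol to 55% (v/v) and drop both proposed additives. Albumin and sucrose inhibit this enzyme, as does PEG-200. Glycerol accelerates it even though the solution becomes syrupy, and may do so by steering cysteamine into a productive attachment to the iron. Expect about seven times the plain-buffer rate at the bottom of your substrate range and 2.5 times at the top.

Begin by working out how much glycerol your enzyme stock contributes, and count it toward the total. Next, verify the response with triplicate initial rates at zero glycerol, at the level your original recipe would give and at 55%. Give each condition a blank without enzyme and hypotaurine standards in the same medium.

For the full curve, keep glycerol identical in every tube. Adding different volumes of aqueous cysteamine without compensating would change the activation from point to point and distort the fit. Collect the whole series at 55%, and report that percentage beside KM and kcat.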